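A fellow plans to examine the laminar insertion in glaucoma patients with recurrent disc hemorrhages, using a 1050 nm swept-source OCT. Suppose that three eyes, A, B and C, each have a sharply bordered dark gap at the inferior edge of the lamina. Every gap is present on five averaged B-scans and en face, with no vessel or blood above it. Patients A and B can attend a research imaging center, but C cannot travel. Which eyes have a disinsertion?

**1. What should the fellow do before accepting any of the gaps?**

Test them with polarization-independent imaging. Send A and B for polarization-diversity OCT, in which two orthogonal channels are recorded with their reference beam powers balanced. A suitable volume covers 6 × 6 mm with 512 × 256 A-scans. The complex signals E1 and E2 yield two images: one proportional to |E1 + E2|², resembling the clinic scan, and one proportional to |E1|² + |E2|², which does not depend on polarization.

The fellow must first find each original gap in the image resembling the clinic scan. Skipping this risks viewing a neighboring slice and concluding that the gap has gone. The same location is then read in the independent image, using both B-scans and the en face plane.

**2. Why are five averaged B-scans and an en face view insufficient?**

They all inherit the same detection. At this wavelength, conventional swept-source OCT can fail to register light that returns from beside the lamina, owing to its polarization. The change probably comes from scleral birefringence. The result is a nearly vertical dark band that averaging preserves and that can extend through the volume. Converting the scan into attenuation coefficients leaves it in place, and a second polarization-dependent machine can reproduce it. Such bands are uncommon, so the clinic scan is still a good way to select candidates, but it cannot tell which candidate is false.

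**3. If A's gap fills in and B's stays dark, how should all three be reported?**

A's gap is an artifact and is not counted. B's has survived and has no shadow to explain it, so it is a probable structural defect and is accepted as disinsertion. C's cannot be tested, however convincing it looks. For C, the fellow names the scanner and writes "Suspected laminar disinsertion; birefringence artifact not excluded."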